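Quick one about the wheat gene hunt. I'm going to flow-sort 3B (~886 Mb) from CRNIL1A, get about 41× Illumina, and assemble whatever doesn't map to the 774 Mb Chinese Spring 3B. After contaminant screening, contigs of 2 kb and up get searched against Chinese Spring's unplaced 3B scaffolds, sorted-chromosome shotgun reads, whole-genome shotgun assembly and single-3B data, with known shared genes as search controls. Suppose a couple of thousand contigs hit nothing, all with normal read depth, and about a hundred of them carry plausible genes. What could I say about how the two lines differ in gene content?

The first concern is that missing sequence could simply be a reference gap. The 774 Mb assembly falls roughly 110 Mb, or 13%, short of the chromosome, whereas two thousand contigs of 2–5 kb total only 4–10 Mb. Failure to map therefore proves little by itself, but the further searches address this. Even at fivefold random coverage, only about 0.7% of bases go unsampled, and missing an entire 2 kb stretch is far rarer. Amplification bias worsens those odds, but the same stretch would have to escape every dataset, including whole-genome shotgun. Recovery of the shared genes would make that an unlikely explanation for most candidates.

Sorting impurities are the second concern. At 41×, the run yields about 36 Gb. If roughly 10% came from other chromosomes, it would cover them at about 0.2×, or 4× if concentrated in one. Normal depth is well above either figure.

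Finally, the filter discards real differences. Wheat is over 80% repetitive, and homoeologous genes are typically about 95% identical or more, so a gene absent from Chinese Spring 3B can still find a hit elsewhere. This causes undercounting without undermining the survivors.

The result would support real presence–absence variation: CRNIL1A 3B carries about a hundred putative genes with no detectable counterpart in Chinese Spring, roughly 1–2% of the chromosome's several thousand genes. Some will be fragments or pseudogenes, while other differences will have been missed. The comparison runs one way, so it does not show that CRNIL1A has more genes overall. That requires also finding the Chinese Spring genes that lack CRNIL1A read coverage.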